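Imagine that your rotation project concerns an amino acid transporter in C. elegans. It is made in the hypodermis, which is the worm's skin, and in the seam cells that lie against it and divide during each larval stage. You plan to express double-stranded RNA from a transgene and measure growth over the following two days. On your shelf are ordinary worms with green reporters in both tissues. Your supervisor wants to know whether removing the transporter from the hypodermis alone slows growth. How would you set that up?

Choose the promoter first, and make it dpy-7syn1. You'll be tempted by native dpy-7, the familiar skin promoter, but it is weakly on in dividing seam cells, so you could silence both tissues from the outset. The variant has two altered GATA sites and is confined to the hypodermis.

Now, you've all learned that RNA interference travels through the worm. It does when you feed the RNA, or when neurons make it. But express a GFP hairpin in C. elegans hypodermis, and the green there drops strongly while scm::GFP, the seam reporter, doesn't visibly dim. So begin with those ordinary worms.

To make the hairpin, follow your promoter with an outron, a leader that gets trans-spliced away. Add a few hundred base pairs of target exon, then srf-3a intron 5, then that exon fragment inverted, and finish with the p10 3′UTR.

Aim it at GFP to begin with, because what one lab finds about spread doesn't always match the next. Use single-copy reporters if possible, and add a red co-marker so you know who carries the hairpin. Photograph carriers and their non-carrier siblings at the same stage, with the same exposure and nothing saturated.

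Is the skin still bright? Make new lines. Have both tissues faded? Repeat the test in a sid-1 mutant, which can't import silencing RNA. Has only the skin faded? Then swap in your transporter, and confirm by single-molecule fluorescence in situ hybridization that its seam transcripts haven't fallen.

There's a question at the back. "How much can I trust this setup, and what if the seam goes dim even in the mutant?"

The sparing holds for a bright multicopy reporter, and isn't established for an endogenous gene like yours, which is why you count transcripts. If sid-1 restores the seam while the skin stays silenced, that indicates transport, and you work in the mutant. If both stay dim, suspect a leaking promoter, and verify its expression or lower the transgene dose. Then measure growth in the line that silences the skin and keeps its seam transcripts.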